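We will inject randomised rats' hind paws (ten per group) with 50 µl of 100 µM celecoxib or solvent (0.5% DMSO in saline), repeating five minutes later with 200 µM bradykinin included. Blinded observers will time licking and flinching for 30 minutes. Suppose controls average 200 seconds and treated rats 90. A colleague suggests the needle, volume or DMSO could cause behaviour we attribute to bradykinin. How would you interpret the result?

The needle, the volume and the DMSO could each provoke some licking, so the question is how much. Both groups receive two punctures, 100 µl of fluid and about 0.5 µl of DMSO. Such injections usually cause brief attention to the paw, roughly seconds to a few tens of seconds, and 0.5% DMSO is well below ordinarily irritating concentrations. Against this stands 10 nmol of bradykinin, injected at a concentration thousands of times above its receptor affinity. Peptidases clear it quickly, but nociceptor activation is faster still, and downstream mediators outlast it.

Because the injection background is shared, it cannot itself create a difference between groups. For celecoxib to produce the result by suppressing only injection pain, that background would have to contribute at least 110 of the 200 seconds, which is implausibly large.

Drug delivery also deserves a check. Each injection contains 5 nmol of celecoxib, about 1.9 µg, making the total roughly 0.015 mg/kg in a 250 g rat. Systemic analgesia generally takes milligrams per kilogram, so the action should be local, and five minutes is reasonable for a permeable drug placed at the site. However, 100 µM exceeds its equilibrium aqueous solubility, so some may precipitate. This would reduce exposure without manufacturing an effect, and calls for freshly prepared, clear solutions. Any concentration remaining in the tens of micromolar could also affect COX-1 or ion channels, which limits claims about mechanism.

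The result is best read as local celecoxib reducing bradykinin-evoked pain behaviour by about 55%. Reduced prostaglandin sensitisation is a plausible explanation, although COX-2 specificity is not established. A solvent-only group without bradykinin would measure the background and refine the percentage: subtracting an illustrative 20 seconds from both groups gives 61%. It is not needed to support the treatment comparison.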